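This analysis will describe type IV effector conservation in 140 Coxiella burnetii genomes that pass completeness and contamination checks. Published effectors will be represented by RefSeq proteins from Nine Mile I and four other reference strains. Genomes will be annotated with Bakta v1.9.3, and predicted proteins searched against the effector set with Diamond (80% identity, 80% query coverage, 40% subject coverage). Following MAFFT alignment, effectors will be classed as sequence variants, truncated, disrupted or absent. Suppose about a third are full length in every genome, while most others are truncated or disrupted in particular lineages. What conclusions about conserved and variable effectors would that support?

If this survey gave a wrong answer despite good genome quality scores, the likeliest unseen step would be gene calling. Bakta could omit a short effector or choose a different start codon from RefSeq, making intact DNA appear absent or truncated. Overturning the pattern would require such errors across dozens of effectors, and they would have to follow lineages. Coxiella burnetii genomes are very similar, and one pipeline will generally treat identical sequence alike, so an annotation mismatch should mostly appear across the whole collection, including the reannotated reference strains. It could misclassify a few genes, but is a poor explanation for widespread lineage-specific changes.

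Assembly errors are another possibility, since frameshifts and contig breaks near insertion sequences can survive completeness checks. These would tend to be sporadic or follow sequencing method, whereas real lesions recur at the same position in related isolates. They would mainly make the universally intact set slightly too small.

The search thresholds could also mislabel some genes. Fragments below 40% of the reference length will be missed, and a protein much longer than a truncated reference can fail the query coverage limit. Using five reference strains reduces the latter problem, and the former mostly shifts calls between disrupted and absent. A nucleotide search can settle any individual call that matters.

The results would support a conserved core of about a third of the known effectors, alongside a larger variable set shaped by lineage-specific truncation and pseudogenisation, consistent with the organism's ongoing genome reduction. The core effectors are good candidates for shared roles in intracellular growth, although conservation alone does not establish essentiality. The variable effectors are probably dispensable in full-length form in at least some lineages and are candidates for strain differences. Truncated proteins may retain activity, so effects on secretion or phenotype remain hypotheses.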